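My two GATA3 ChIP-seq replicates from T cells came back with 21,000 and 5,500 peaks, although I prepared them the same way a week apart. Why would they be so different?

Most likely the second IP had lower enrichment. Peak counts are very sensitive to signal over background, so a modest drop can push thousands of weak GATA3 sites below the threshold. Small differences in fixation, shearing, cell number or washing are enough, even with the same protocol.

First rule out the easier explanation, which is fewer usable reads. Compare uniquely mapped, deduplicated counts for both ChIPs and their inputs, then downsample to equal depth and call peaks with identical settings, including a fixed fragment length. About 20 million usable reads per ChIP is a good target. If the gap closes and duplication is low, sequence the weaker library further. High duplication means too little material went into the library, and more sequencing won't help much.

If the gap remains, plot both samples over the 21,000 sites and compare the fraction of reads falling in that same set. If the 5,500 are mostly the strongest of those sites, with faint signal at the rest, you have a weaker IP. Check too that the extra peaks have centered GATA motifs, because the larger set could be the noisy one. If they're flat and motif-poor, call both replicates without their inputs and see whether the gap closes, since a sparse or uneven input can add weak peaks in MACS2.

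The other real possibility is the cells. GATA3 varies considerably with donor, activation and Th2 polarization. Suspect this if each replicate has strong sites of its own, or if the Th2 cytokine locus changes while other strong sites hold steady. Lower GATA3 overall can mimic a poor IP, so look at any flow data or saved lysate.

If one IP was weak, I'd make a third replicate. Harvest at the same time after stimulation, confirm GATA3 by intracellular staining, and match cell number and antibody lot. Use fresh 1% formaldehyde for a timed 10 minutes, check for fragments of about 200 to 500 bp, and test two positive sites and a negative region by qPCR before making the library. Meanwhile, IDR will give you a conservative shared set, though it will be limited by the weaker replicate.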